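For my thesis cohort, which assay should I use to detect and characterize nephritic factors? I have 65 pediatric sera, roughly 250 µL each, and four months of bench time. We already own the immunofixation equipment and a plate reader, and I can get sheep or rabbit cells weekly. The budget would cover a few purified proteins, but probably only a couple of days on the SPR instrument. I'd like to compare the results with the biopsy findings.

I'd use a sheep erythrocyte convertase stabilization assay with purified patient IgG. It measures the defining activity, gives a graded result to compare with biopsies and runs on your plate reader.

- Spend the first month establishing it with a known positive and about 20 healthy sera. Buy factors B and D and properdin, and prepare C3b-coated cells using a borrowed protocol, since this is the fiddly step.
- Purify IgG from 100 µL per child on protein G. Build convertases, allow about 20 minutes' decay with 100 to 400 µg IgG per test as yield permits, and develop with rat serum in EDTA. Scale down to microplates to conserve IgG.
- Test every sample with and without properdin, since some factors need it and others stabilize only in its absence. Subtype by this comparison, and retest positives and borderline samples.
- Use about 25 µL for immunofixation after incubation with normal serum, including an EDTA control. This independently shows C3 breakdown, though it misses weaker factors.

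If the coated cells aren't reliable by week six, switch to a rabbit cell convertase decay assay with C5 blockade, or a Bb retention ELISA if you can afford C3b. Run the rabbit assay with and without a properdin inhibitor such as Salp20, because serum's own properdin can hide properdin-inhibited factors. I'd skip SPR unless a few unusual positives merit kinetics.

Reserve 75 µL per child and the last month for repeats and analysis. Test blind to histology, choose one main comparison, such as dense deposit disease versus C3 glomerulonephritis, and record treatment and time from biopsy.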